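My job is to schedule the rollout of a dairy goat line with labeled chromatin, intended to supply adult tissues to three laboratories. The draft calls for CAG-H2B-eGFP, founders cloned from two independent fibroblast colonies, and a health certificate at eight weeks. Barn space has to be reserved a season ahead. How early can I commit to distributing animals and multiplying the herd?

Every date here hangs on an eight-week examination of animals that will keep making large amounts of a modified histone for life. If an excess of some cellular component wears tissue down gradually, an early certificate only shows that the damage hasn't surfaced yet. Independent lines offer little insurance when both make the same product.

I know that pigs with this construct can look sound as newborns and develop tremor, ataxia and axonal degeneration at three to five months, probably because they make too much of it. For goats that is only a suspicion, but our certificate would be signed before even the pig onset. I might ship animals that later need euthanasia.

First, then, I'll allow time to rebuild the reporter as a promoterless IRES-H2B-eGFP knock-in in the ACTB 3′ untranslated region, kept heterozygous. In pigs this is about half as bright, quite adequate for imaging, and compatible with healthy breeding. To learn whether that holds in goats, I'll keep the founders here through their first year with regular gait checks, then make one small cross to wild types. I'll commit to distribution only when those kids are also moving normally well beyond five months.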